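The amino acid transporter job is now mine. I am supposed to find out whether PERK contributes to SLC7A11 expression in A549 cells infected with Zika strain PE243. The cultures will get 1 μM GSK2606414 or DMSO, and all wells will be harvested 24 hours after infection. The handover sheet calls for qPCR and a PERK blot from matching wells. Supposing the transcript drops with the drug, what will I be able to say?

The thing I remember about this inhibitor is that it also partially lowers IRE1α phosphorylation in Zika-infected A549 cells at 48 and 72 hours. That matters when someone validates it on day one and then credits PERK with a phenotype from day two or three.

My experiment ends at 24 hours. With these cells, this strain and this dose, PERK is blocked and IRE1α is spared at that time. The later drop could be off-target action or a loss of support from PERK signaling, but either way it has not begun when I collect my RNA. The handover sheet is right, so I will work through it.

First, I will set up infected and mock cultures, each with drug or an equal volume of DMSO, with matching wells for RNA and protein. I will do this in three independent repeats and take the usual viability reading at harvest.

Second, I will lyse the protein wells in 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors, and blot PERK. Phosphorylated PERK runs more slowly, so I expect infection to shift the band upward and the drug to prevent that shift. This validates the inhibitor at the very time I am interpreting.

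Third, I will extract RNA from the matching wells, make cDNA and run the qPCR. I will normalize SLC7A11 to our stable reference genes and express each value relative to the DMSO mock.

Fourth, I will compare drug with vehicle in the infected cultures across the repeats, using the mock pair to see how much of any difference is there without infection.

I can book the qPCR machine for the plan as written. With the PERK shift blocked, I will report a drop in the transcript as evidence that PERK supports SLC7A11 expression at 24 hours.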